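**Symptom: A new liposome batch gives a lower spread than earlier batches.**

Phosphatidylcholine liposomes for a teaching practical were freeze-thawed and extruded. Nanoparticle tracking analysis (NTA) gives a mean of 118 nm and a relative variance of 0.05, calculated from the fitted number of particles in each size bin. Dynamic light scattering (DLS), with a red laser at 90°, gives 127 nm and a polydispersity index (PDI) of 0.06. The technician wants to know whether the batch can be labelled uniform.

**Likely cause:** The batch has a narrow size distribution.

A low NTA variance is misleading when the counts have first been converted to intensity with a thin-shell scattering factor. For these optics, that factor favours diameters around 225 nm and suppresses those on either side, often leaving the relative variance about 40% under the PDI. A broad preparation can then slip below the customary limit of 0.1.

Here the figure came from particle numbers, so no scattering factor has narrowed it. The PDI independently meets the limit. Read both at face value.

**Action:** Complete the routine sign-off.

1. Record the fit settings. An iterative maximum-likelihood fit should begin with a flat distribution and end when chi-squared between the measured and predicted histograms of mean squared displacement changes by under 1%.
2. Turn the counts into fractions, pᵢ = Nᵢ/ΣNᵢ.
3. Confirm the mean from the bin diameters, m = Σpᵢdᵢ. At 118 nm, it is about 7% below the DLS value, and anything from equality to about 20% below is ordinary.
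4. Confirm the relative variance, Σpᵢ(dᵢ − m)²/m². It differs from the PDI by 0.01, comfortably inside the usual margin of 0.05 in either direction.
5. Enter the replicate values, marking NTA as number-weighted and DLS as intensity-weighted.
6. Label the batch uniform, provided both width measures stay under 0.1 across replicates.

**If later readings diverge:** Run monodisperse beads on both instruments and inspect the sample for aggregates. The present readings call for neither step. The margins above are working guides with limited evidence behind them, so track how your own instruments compare over time. The label means that the batch meets the conventional criterion, although neither instrument is guaranteed to give its exact width.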